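A protein chemist who sees concentrated plasma digest poorly would naturally assume that excess protein inhibits the protease. With Alcalase, however, the trend disappears after dialysis. Small solutes, possibly salts, enter with the plasma and hold back cleavage even in dilute runs.

Veterinary PCR has a similar difficulty. DNA extracted from sheep nasal swabs can carry enough inhibitor, perhaps background DNA, that a tenfold dilution reveals more mycoplasma carriers than neat extract. In both cases, the sample delivers something that obstructs its own test.

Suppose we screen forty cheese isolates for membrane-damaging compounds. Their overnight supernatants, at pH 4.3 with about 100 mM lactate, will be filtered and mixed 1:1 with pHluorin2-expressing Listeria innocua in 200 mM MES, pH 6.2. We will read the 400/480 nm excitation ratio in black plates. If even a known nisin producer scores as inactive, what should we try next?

Adding more supernatant is tempting, but that would also add more of everything the bacteria left in it. The spent broth corresponds to the plasma or swab extract, and the fluorescent sensor to the enzyme, so a good producer could be hidden by its own medium. Dialysis might lose small active compounds, and dilution would weaken them. This sensor also has a peculiarity that neither comparison predicts: it can give false hits as well as misses.

Acidic, lactate-rich supernatant can dim pHluorin2 and abolish both excitation peaks despite the MES, by an unknown mechanism. Next, therefore, adjust the supernatants to pH 6.2 with NaOH and incubate them with cells for 30 minutes, alongside sterile medium and 10 µg/mL nisin. Read emission at 520 nm after excitation at 400, 440 and 480 nm. Accept a ratio only if the 440 nm reading lies below the mean of the other two. Otherwise, check that well's pH and retest.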